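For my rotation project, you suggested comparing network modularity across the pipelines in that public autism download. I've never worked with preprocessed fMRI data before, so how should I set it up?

Assuming it's ABIDE Preprocessed, start with regional time series from about 20 people at one site, then scale up.

- Use nilearn's fetch_abide_pcp to get rois_cc200 for CPAC, CCS, DPARSF and NIAK, with filtering and global signal regression off. Band-pass everything yourself (0.01 to 0.1 Hz, using the site's repetition time). ABIDE's "filtered" NIAK series are actually unfiltered, which would confound pipeline with filtering. Confirm by subtracting its two variants.
- Keep identical participants and regions throughout, dropping empty regions and people with mean framewise displacement above 0.2 mm.
- Plot correlation histograms and power spectra first, because matching option labels don't guarantee equivalent processing.
- Keep the strongest 10% of edges and take the best modularity from 100 Louvain runs in bctpy. Check 5% and 20% too, since density affects modularity.
- Compare pipelines within participants using paired plots and intraclass correlations. Matched filtering may still leave large gaps.

Afterwards, repeat with global signal regression, and test diagnosis adjusting for site, age and motion.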